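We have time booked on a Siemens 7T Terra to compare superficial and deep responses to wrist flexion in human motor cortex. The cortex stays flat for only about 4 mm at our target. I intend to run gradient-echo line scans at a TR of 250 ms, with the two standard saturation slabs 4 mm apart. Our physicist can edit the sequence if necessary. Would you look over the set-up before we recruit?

Use four custom bands. Vendor slabs leave a line wider than their gap, and a Terra can need overlap just to reach 7–9 mm. Closing the gap also removes the line's own signal, and informal scanner experience suggests that much is gone by 4 mm.

Ask your physicist for Shinnar–Le Roux pulses with 256 samples, maximum phase, 0.01% passband ripple, 0.1% stopband ripple and root flipping. Put two inner bands 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°). Add two outer bands (120 mm thick, time-bandwidth product 2.7, 3.8 ms, 120°). In motor cortex on the Terra, this gives a line near 4 mm and largely suppresses leakage. It roughly triples SAR, reaching the limit near a TR of 200 ms, so keep your 250 ms.

In each session, shim and adjust transmit voltage at the target. Acquire phase-encoded FLASH with and without saturation, average ten central profiles, and record full width at half maximum, leakage and retained centre signal. Check SAR and residual fat, then switch phase encoding off and run the wrist task with the four bands.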